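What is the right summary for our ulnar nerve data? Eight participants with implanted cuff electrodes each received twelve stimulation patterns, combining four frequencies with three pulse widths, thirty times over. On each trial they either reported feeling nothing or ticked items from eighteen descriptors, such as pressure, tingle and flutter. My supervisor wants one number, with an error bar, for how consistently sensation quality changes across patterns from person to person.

Measure the distances between patterns within each participant's responses, then correlate those distances between participants. Comparing descriptors directly can miss much of the agreement, since one person's "tingle" may rise exactly where another's "flutter" does. Baseline subtraction leaves those rises in different columns, whereas a distance registers the change whichever word carries it.

1. Discard unfelt trials and make a 12-by-18 table of selection proportions for each participant.
2. Run principal component analysis on each table separately. Center the columns, do not standardize them, and retain components explaining 95% of the variance. This merges correlated words and barely alters the distances.
3. For patterns a and b, compute d(a,b) = √Σₖ(score(a,k) − score(b,k))², summing over retained components.
4. Divide each matrix by its largest entry. If a participant has several matrices, perhaps from different contacts, average them afterward.
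5. Extract the 66 entries above the diagonal. The diagonal zeros would exaggerate agreement.
6. Compute Pearson's r for all 28 participant pairs. The mean is your number. Give the descriptor-level correlation too, as an index of common vocabulary.

For the error bar, jackknife by leaving out one participant at a time, because the 28 pairs are not independent. For a chance level, repeatedly shuffle each person's pattern labels, moving rows and columns together. To judge noise, correlate each person's distances from random halves of their trials and estimate reliability as 2r/(1+r).

Then look at the matrices. A single sharp boundary can generate a high correlation, so recompute within clusters. Regress the distances on frequency and pulse width differences to examine whether intensity alone could explain them.

Your result describes shared relative similarity and cannot prove that people feel the same thing. The method has thin supporting evidence and may gain less with subtle stimuli. Collecting direct dissimilarity ratings would let you check it.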